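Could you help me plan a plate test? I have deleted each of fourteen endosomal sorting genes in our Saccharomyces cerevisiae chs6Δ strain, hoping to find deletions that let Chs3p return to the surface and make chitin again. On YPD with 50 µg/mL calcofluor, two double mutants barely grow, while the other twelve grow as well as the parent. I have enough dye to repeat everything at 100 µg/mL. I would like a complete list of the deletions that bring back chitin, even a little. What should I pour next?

Keep the dose at 50 µg/mL and switch to buffered synthetic complete medium. Your twelve resistant strains could include partial suppressors that YPD hides, but YPD at 100 µg/mL can inhibit sorting mutants that have gained no chitin. Cells reportedly make more chitin on synthetic medium, which may expose small gains.

1. For each liter, sterilize 6.7 g yeast nitrogen base, complete supplements, 20 g glucose and 20 g agar in 900 mL.
2. Cool, add 100 mL sterile 0.7 M potassium phosphate, pH 7.0, and then add the dye, which would precipitate without buffer. Pour dye-free plates too.
3. Pilot wild type, chs6Δ, chs6Δ apl2Δ (strong suppressor), chs6Δ apl6Δ (weak suppressor) and chs6Δ apl1Δ (nonspecific control). The evidence is thin and comes from one background, so find your lowest dose that separates the weak suppressor from chs6Δ while sparing the nonspecific control.
4. Spot tenfold dilutions of everything, incubate at 30°C, and score on days two and three.

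Keep every strain with reproducible, dye-dependent inhibition relative to chs6Δ, even if YPD showed nothing. Measure chitin in these and any doubtful negatives before finalizing your list.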